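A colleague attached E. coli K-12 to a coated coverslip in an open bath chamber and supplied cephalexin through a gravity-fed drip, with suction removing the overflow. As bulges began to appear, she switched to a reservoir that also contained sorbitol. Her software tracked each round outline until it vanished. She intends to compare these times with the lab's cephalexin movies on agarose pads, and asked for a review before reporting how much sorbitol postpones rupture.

The usual approach takes pads as the baseline, but that adds any effect of the drip to the effect of sorbitol. Moving medium can detach bulges. Once separated, they escape the growth that drives rupture, and the software goes on timing spheres that say little about their parent cells.

She needs a bath run with the same drug, measured flow rate and reservoir switch, but no sorbitol. In both sets of movies, she should start timing at a fixed radius, such as 0.2 μm, and classify each bulge as ruptured while attached, detached, or censored. A visible gap or independent movement marks detachment. An outline that drifts out of view has not ruptured, so its time is censored.

Her figure should give detached fractions and show lifetimes both including and excluding those bulges. Detachment must remain a competing outcome, since discarding it preferentially removes long survivors.

How much delay detachment explains is unsettled. If attached bulges in the sorbitol-free bath also outlast those on pads, she should repeat with the drip slowed or stopped.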